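An external electromagnet can pace the heart by pulsing loose iron microparticles gathered in the right ventricle. Because blood carries them away, it is tempting to hold some current between pulses or shorten the gaps. In anesthetized rats paced at 5 Hz, either change nearly abolishes capture. Square 20 A pulses, set to 40 ms on and 160 ms off, capture roughly twenty beats. Adding 5 A of steady current, or reversing the on and off times, cuts that by about nine-tenths or more.

Enough particles are still there: switching to brief, zero-baseline pulses brings capture without reinjection. Why those waveforms fail is unsettled. The particles may need to loosen and strike the wall again, or the tissue may need unloading to regain its sensitivity.

1. Collect the particles under steady current. In rats, a workable recipe is 15 mg of 7.6 µm particles, given intravenously and collected for 30–60 seconds at about 0.2 T and 42 T/m. The currents needed depend on your coil and its distance from the heart.
2. Switch to zero-baseline square pulses, 40 ms on and 160 ms off at 5 Hz. These timings work, but are not a known optimum. On limited evidence from isolated hearts, sines and ramps do much worse. In open-chest pigs, pulses of about 60 ms work at 1.6 Hz.
3. Check that the current reaches zero, and use a low-coercivity core so that the field disappears too. Rise and fall times of about 20 ms work.
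4. Count synchronized beats on arterial pressure, because the pulses distort the ECG.

Even with this waveform, expect only 4–20 seconds of capture in most rats. Few particles remain afterward, so washout is the likely reason for fading, although tissue adaptation is not excluded. Pacing for about two minutes is possible in open-chest pigs, though evidence is thin, and an uncooled coil can overheat by then.

The penalty is established only in rats at 5 Hz. Whether it extends to smaller holding currents, intermediate gaps, or larger, slower hearts is open, so check whatever your setup. Count captured beats with your waveform, then switch to brief, zero-baseline square pulses without reinjecting. If capture improves, change your waveform. If neither paces, check particle load, magnet position and field. Any other result is inconclusive, because fading handicaps the second waveform, so compare them in separate, freshly loaded animals.

Unless that comparison supports your alternative, turn the field fully off for most of each cycle and accept some washout.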